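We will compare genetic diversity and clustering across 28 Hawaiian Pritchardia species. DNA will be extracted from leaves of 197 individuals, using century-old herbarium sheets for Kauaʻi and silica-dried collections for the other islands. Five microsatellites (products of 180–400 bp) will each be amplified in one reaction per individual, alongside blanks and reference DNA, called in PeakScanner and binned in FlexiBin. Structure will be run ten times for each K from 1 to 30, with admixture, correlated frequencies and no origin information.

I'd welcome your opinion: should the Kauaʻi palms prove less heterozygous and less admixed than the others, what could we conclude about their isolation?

A microsatellite allele amplifies only from template that is intact across both primer sites. DNA in century-old sheets is commonly broken into pieces shorter than your 180–400 bp products, so few usable copies remain. One allele, usually the longer, can then drop out, and a heterozygote is scored as a homozygote. Single reactions cannot reveal this, and neither can blanks or good reference DNA.

Here that error falls mainly on Kauaʻi and pushes towards the result you describe. It lowers heterozygosity, and the false homozygotes and skewed allele frequencies can make Structure assign those palms to a distinct, apparently unmixed cluster, especially with only five loci. Repeated runs would reproduce the same bias.

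You could therefore conclude nothing reliable about isolation, because island and sample age are confounded. Obtain silica-dried Kauaʻi leaves if possible. Otherwise, use shorter amplicons, build consensus genotypes from several independent reactions, and compare old sheets with recent collections from another island to measure the dropout.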